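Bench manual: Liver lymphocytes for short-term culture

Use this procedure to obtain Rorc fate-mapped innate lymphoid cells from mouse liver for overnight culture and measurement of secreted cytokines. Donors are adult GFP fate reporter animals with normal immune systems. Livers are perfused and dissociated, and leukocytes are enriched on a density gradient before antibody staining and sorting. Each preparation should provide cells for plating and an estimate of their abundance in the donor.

The natural first attempt is to plate every GFP-positive cell lacking lineage markers, CD3 and TCRβ. This risks a culture dominated by T cells. The αβ lineage inherits the label, and its members can withdraw CD3 and the receptor from their surface together. In other tissues, they can contribute from a little under half to about four-fifths of the gate. Those figures are preliminary, and liver needs its own validation.

1. Reserve a detector for CD5, and stain it alongside CD3 and TCRβ. CD5 persists on activated T cells with little receptor, making it the most important addition. Pooling it with lineage antibodies makes weak staining harder to distinguish.
2. Prepare a tube containing everything except anti-CD5. Together with the donor's own T cells, this control defines where negative ends and positive begins.
3. Draw the parent gate on viable, single, CD45-positive, GFP-positive cells negative for lineage, CD3 and TCRβ. Do not rely on CD90 or CD127 for purity, as T cells bear both.
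4. Sort only the CD5-negative portion into culture. Once contaminating cells have secreted into a well, no calculation can separate their contribution.
5. Log f, the proportion of the parent gate that is CD5-positive, for each liver. Abundance equals the parent frequency multiplied by (1 − f). Values from another organ or donor are not substitutes.
6. When establishing the procedure, test both portions by quantitative PCR for Trac and Trdc against αβ T, γδ T and non-T references. These transcripts indicate likely identity but cannot demonstrate rearrangement. Also examine RAG-deficient reporter liver, which should lack the CD5-positive portion and contain cells resembling those you plate.
7. Present the CD5 plot with the secretion results. Flag earlier cultures sorted without CD5 as possibly rich in T cells. Reserve the name ILC3 for populations checked by RORγt staining, because GFP persists after expression ends.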